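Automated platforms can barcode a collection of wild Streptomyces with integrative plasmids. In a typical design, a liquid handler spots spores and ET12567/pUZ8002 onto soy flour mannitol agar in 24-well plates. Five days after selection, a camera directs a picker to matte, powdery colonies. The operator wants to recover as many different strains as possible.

Give every strain casein starch wells alongside its soy flour mannitol wells from the first run, with 10 mM MgCl₂ throughout. Agar alone can separate success from total failure, and replicating one medium cannot reveal that. How widely this applies is uncertain, so compare wells strain by strain. Add S17-1 matings, because this methylating donor sometimes raises output beyond tenfold. Extend imaging to at least ten days and let the picker accept shiny, nonsporulating colonies, which may be salt-altered exconjugants. Regrow them selectively without added magnesium or calcium, then verify integration by PCR.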